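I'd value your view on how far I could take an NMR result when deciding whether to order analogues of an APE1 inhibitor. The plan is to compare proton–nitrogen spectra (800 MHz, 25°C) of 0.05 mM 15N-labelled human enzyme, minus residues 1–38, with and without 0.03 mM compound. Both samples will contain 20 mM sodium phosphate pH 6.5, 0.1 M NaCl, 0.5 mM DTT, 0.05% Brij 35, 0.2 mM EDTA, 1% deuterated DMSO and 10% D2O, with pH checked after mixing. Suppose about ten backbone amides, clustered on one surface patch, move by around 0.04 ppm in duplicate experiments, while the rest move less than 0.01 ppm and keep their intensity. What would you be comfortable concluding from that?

I start from what shift mapping was built on: folded, soluble proteins and dissolved ligands, in samples differing only by the ligand. Your truncated APE1 retains the catalytic domain, and pH and DMSO are matched, so it fits well.

I do wonder about Brij, which at roughly 0.4 mM forms micelles and might contact the protein. But it is mild, nonionic and present in both tubes, so its own effects cancel. Micelles might sequester some compound, which would weaken the shifts. Could compound aggregates be responsible instead? I'd expect those to cause widespread broadening or intensity loss, whereas you would have one shifted patch and an otherwise intact spectrum.

Is 0.04 ppm too small? It is over four times the background and reproducible, and occupancy cannot exceed 60% at these concentrations, so modest shifts make sense.

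I'd be comfortable concluding that the compound binds APE1 directly under these conditions, most likely at or near that patch, and I'd order a modest set of analogues. One concentration wouldn't give me a Kd or a binding pose, or prove that this binding causes inhibition. A titration, alongside checking whether the analogues' binding tracks their potency, would take you further.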